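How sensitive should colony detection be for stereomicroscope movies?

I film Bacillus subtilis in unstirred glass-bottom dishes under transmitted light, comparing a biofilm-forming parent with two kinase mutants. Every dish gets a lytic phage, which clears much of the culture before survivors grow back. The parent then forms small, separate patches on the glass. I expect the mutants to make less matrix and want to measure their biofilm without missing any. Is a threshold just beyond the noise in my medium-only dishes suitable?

What stands out is that your suspected low-matrix strains are going through mass lysis. Such cells can clump into large masses without matrix, possibly because released polymers push them together. Medium-only dishes will never show this, and your threshold would accept it all, shrinking or even reversing the difference from the parent.

Add dishes of a true matrix-null strain, such as an eps tasA double deletion, with and without phage, and film them to the end. Another regulatory mutant will not do. The evidence comes from a different organism, so let these dishes decide whether filtering is needed.

Using identical detection settings, measure the area of each connected object. Pick an upper bound that drops the infected null's masses but spares full-grown parental patches, including merged ones. Use that bound for every dish, total the inverted intensity of what remains, and report the masses as a separate phenotype.

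Validate on movies you did not tune on, where the infected null should be nearly blank. Back up the ranking with a matrix reporter, and switch to matrix labeling if size cannot separate the objects.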